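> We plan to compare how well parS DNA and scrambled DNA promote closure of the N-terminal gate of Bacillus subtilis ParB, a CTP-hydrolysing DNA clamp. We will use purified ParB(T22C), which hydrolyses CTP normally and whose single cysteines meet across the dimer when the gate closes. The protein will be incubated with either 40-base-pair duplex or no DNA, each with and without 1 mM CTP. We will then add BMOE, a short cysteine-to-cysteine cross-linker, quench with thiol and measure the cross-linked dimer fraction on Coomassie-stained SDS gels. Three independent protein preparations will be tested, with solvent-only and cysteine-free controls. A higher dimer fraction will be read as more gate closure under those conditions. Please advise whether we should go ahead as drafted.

I want to know whether the dimer band could change for some reason other than gate closure. Cysteine cross-linking reports a conformation when the thiols are close in one state and apart in the other, and when the mutation leaves the protein working. Here the single cysteines meet on closure and hydrolysis is normal, so the assay is being used for just the kind of job it suits.

Could BMOE capture brief encounters between open gates, or link separate dimers? Some background is likely, since the reaction is irreversible. But the samples without DNA and without CTP measure that background, and the claim is only comparative. Solvent-only samples reveal disulfide dimers, while the cysteine-free protein reveals linking through other residues.

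The short DNA gives me a moment's pause, because a closed clamp can slide off a 40-base-pair duplex. That would undermine a measurement of retention on DNA. This gel, though, detects linked protein whether or not it is still on the duplex. From what I know of ParB, parS acts catalytically and reopening is slow, so clamps that slide off should still count.

Might hydrolysis exhaust the nucleotide? ParB is a slow enzyme, again from background knowledge, and at ordinary micromolar protein concentrations 1 mM CTP should comfortably outlast a normal incubation. Hydrolysis and reopening will influence the closed fraction, but that fraction under these conditions is exactly what is being compared. Nobody is claiming a closing rate.

I also wonder whether DNA could alter cross-linking simply by being a charged polymer near the protein. The scrambled duplex matches that property, and the samples lacking CTP show any effect of parS binding alone. Coomassie should stain monomer and dimer similarly per unit mass, and taking a fraction within each lane absorbs loading differences. Three preparations cover variation in protein quality.

None of these doubts survives the design. I expect the most dimer with parS plus CTP, and I am confident that the proposed reading is sound. I would go ahead as drafted.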